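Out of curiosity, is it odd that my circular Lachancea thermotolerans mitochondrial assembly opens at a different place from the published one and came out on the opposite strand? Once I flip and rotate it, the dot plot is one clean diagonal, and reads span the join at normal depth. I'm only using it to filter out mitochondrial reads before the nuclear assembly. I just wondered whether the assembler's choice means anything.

No, that's entirely normal, and the choice has no biological meaning. A circular sequence has no natural first base, and either strand describes the same molecule, so the assembler picks both according to how it happens to traverse its graph. One clean diagonal and normal read depth across the join are just what you want to see.

You can use it for filtering as it is, since mappers search both strands. Reads crossing the join may align in two pieces, so if your filter requires most of a read to match in one alignment, map against two copies joined end to end and don't filter on mapping quality.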